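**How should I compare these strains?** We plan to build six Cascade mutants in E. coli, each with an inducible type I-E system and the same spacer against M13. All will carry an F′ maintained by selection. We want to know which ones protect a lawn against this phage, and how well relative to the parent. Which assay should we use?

**Best answer.** People will worry about losing the pilus that M13 needs, but your F′ selection covers that.

More interesting is that you are testing possibly feeble variants, and a test suited to vigorous responders can leave feeble ones at background. Filaments made for rat paws, for instance, can be too gentle to make a feeding rat withdraw its chin. Likewise, a Cascade mutant can allow normal plaquing while still rejecting plasmids, probably because repeated infection overwhelms partial defence.

That misleads only if you read "unprotected" as "no interference at all". Your question is protection itself, so a mutant that the phage overwhelms has truly failed.

Use ordinary spot titration. Spot tenfold dilutions of M13 on induced lawns of each mutant, the parent and a no-spacer strain. Divide each titre by the no-spacer titre, and rank the mutants by that efficiency of plaquing.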